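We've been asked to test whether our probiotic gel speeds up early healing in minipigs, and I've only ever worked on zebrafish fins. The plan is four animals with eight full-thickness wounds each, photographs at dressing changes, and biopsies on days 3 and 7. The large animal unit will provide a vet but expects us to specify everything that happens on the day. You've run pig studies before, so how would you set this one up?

I would compare gel with vehicle within each pig, and have an experienced pig surgeon attend the first session.

1. Acclimatise for two weeks, training the pigs to accept handling and jackets. Fast them overnight before anaesthesia.
2. Agree drugs with the vet, typically ketamine and midazolam, then isoflurane with warming and monitoring, plus buprenorphine and a rescue analgesia plan. Avoid routine antibiotics.
3. Clip, disinfect and rinse thoroughly with saline, since antiseptic could kill your probiotic.
4. Make four 2 cm wounds per side, down to fat and 4 cm apart. Photograph with a ruler and label.
5. Assign two wounds per treatment per biopsy day, balanced from front to back. Apply a fixed dose, around 1 mL.
6. Cover individually with film, then padding and a jacket. Treat vehicle wounds first and change gloves.
7. Redress and photograph under sedation on days 3 and 5. Excise half the wounds under anaesthesia on day 3, including margins, and the rest at euthanasia on day 7. Bisect for formalin and freezing.

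Make blinded histological re-epithelialisation your primary endpoint, because area changes little this early. Swab controls for probiotic spread and confirm the gel's viable count.

Four pigs make this a pilot, so include animal as a block in the analysis. Rehearse cutting and dressing on abattoir skin first.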